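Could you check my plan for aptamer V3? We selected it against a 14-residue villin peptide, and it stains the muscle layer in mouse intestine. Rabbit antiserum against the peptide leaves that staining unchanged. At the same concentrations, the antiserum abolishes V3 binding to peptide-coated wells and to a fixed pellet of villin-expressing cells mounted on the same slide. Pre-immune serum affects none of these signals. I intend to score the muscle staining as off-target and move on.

A hurried appeal to a second epitope would keep a misleading reagent in use. That explanation matters when an antiserum covers only part of a peptide and leaves the aptamer's site free. Your serum, however, stops V3 itself from binding both the peptide and villin in fixed cells. It evidently obstructs the relevant site, and the pellet shows that it does so under your staining conditions. Your usual reading is therefore the right one.

Go ahead with your plan. Compare the immune and pre-immune slides at identical exposure, and save the pellet images beside the muscle images as evidence that the block worked. Check a section without aptamer to establish whether the unwanted signal comes from V3 or from tissue and detection background. If that section is blank, record the muscle staining as off-target binding by V3 and screen your next candidate.

You don't need a bead assay for simultaneous antibody and aptamer binding, since your controls already answer that question. Just avoid naming the other molecule, because blocking doesn't identify it.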